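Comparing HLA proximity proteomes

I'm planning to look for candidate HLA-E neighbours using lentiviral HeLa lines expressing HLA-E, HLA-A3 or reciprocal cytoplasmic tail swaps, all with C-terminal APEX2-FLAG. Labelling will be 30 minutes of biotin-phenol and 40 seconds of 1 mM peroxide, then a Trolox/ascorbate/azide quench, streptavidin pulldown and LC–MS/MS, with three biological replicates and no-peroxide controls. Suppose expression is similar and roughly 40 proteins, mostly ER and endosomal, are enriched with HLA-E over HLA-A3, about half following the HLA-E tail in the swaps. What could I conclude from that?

The scale of the labelling sets what "neighbour" means here. Your APEX2 faces the cytosol, and its radicals last under roughly a millisecond, label mostly within a few tens of nanometres and cross membranes poorly. An HLA molecule is only about 5 nm wide, so bystanders will be labelled along with partners. At a rough diffusion coefficient of 0.1 µm²/s, a membrane protein can also travel a few micrometres in 40 seconds. Trafficking between compartments generally takes minutes or longer, so you get a reasonable snapshot of the membranes each construct occupies.

Location alone could therefore produce your enrichment. If, for illustration, 70% of HLA-E and 20% of HLA-A3 sit in the ER, ordinary ER proteins could be enriched about 3.5-fold at equal expression. That is plausible given HLA-E's slow ER exit and rapid internalisation. It would undermine a claim of specific binding, but it is compatible with your aim of finding candidate neighbours.

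The tag is another consideration, since it adds about 28 kDa to a tail of roughly 30 residues and could hinder sorting. However, all four constructs carry it, and if it had abolished tail function, you would not expect half the differences to follow the swap. Peroxide exposure is shared too, and is probably too brief to cause major redistribution.

You could conclude that tagged HLA-E occupies a more ER- and endosome-associated environment than HLA-A3 in HeLa cells, and that its tail accounts for part of that difference. The roughly 20 proteins gained by HLA-A3 with the E tail and lost by HLA-E with the A3 tail are your best tail-dependent candidates. The rest may reflect the ectodomain, peptide loading or transmembrane segment, or may simply have missed the threshold in the swaps. Showing that any candidate binds HLA-E or controls its traffic would take binding or depletion experiments.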